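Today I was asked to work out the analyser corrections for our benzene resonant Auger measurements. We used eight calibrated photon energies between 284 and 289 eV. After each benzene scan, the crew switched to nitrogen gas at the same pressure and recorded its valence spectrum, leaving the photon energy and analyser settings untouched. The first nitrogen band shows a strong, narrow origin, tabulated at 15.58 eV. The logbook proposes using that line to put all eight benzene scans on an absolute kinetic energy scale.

I will assign the nitrogen origin its 15.58 eV binding energy and calibrate on it, as the logbook proposes. It is a sound reference because nitrogen is not resonantly excited at these photon energies.

An origin becomes doubtful when the molecule supplying it passes through a core-excited state. Nuclear motion there can redistribute vibrational intensity until a higher level is mistaken for the origin. Had I been relying on benzene's own bands, I would have compared their envelopes with a direct spectrum and picked the most stable one. But nitrogen's first strong core resonance lies near 401 eV, more than 100 eV above our range. Its valence spectrum here comes from direct photoionisation, and the origin is just what it appears to be. Whatever happens to benzene's envelopes has no bearing on that line.

The job is therefore routine.

1. I will fit the origin in each nitrogen spectrum, allowing for the weaker vibrational peak beside it, and record its measured kinetic energy as KE_ref.
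2. I will calculate where it belongs by subtracting 15.58 eV from the photon energy. At 285.00 eV, for instance, it should lie at 269.42 eV.
3. I will take the correction as Δ = (hν − 15.58 eV) − KE_ref.
4. I will add that Δ to the full kinetic energy axis of the paired benzene scan. The transfer is justified because each pair shares its photon energy and analyser settings.
5. I will look over the eight corrections in the order they were recorded, to estimate how much the instrument could have drifted between the two scans of a pair.
6. I will quote an uncertainty that covers the photon energy, the tabulated value, the peak fit and any drift during the gas change.

Then I can hand back the corrected spectra with a table of the eight offsets.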